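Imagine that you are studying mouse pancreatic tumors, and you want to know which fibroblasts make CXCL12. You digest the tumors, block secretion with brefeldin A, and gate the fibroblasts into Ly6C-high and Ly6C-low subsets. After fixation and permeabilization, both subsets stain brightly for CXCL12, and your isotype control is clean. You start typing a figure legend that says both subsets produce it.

Before you finish that sentence, ask where the protein is sitting. CXCL12 sticks to cell surfaces, and your antibody sees it there too. Captured chemokine can supply over half of a subset's signal. Brefeldin won't strip it off, and the isotype won't expose it, because it really is CXCL12.

So give the cells about four hours of brefeldin, counting digestion, and prepare two tubes. Stain one cold and intact, before fixing and permeabilizing. That is your surface measurement, the one you were missing. Stain the other after permeabilizing to get the total. Keep antibody, concentration and settings identical, subtract each tube's own background from its medians, and compare subsets on total minus surface.

That difference is rough, because fixation changes staining. Check it by covering the surface with the same clone, unlabeled, before staining inside.

Cells also swallow chemokine, so require matching transcript before you say "producer," and look at tumor cells and endothelium before you say "main source." The evidence here rests on one tumor model, so measure the surface share in yours.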